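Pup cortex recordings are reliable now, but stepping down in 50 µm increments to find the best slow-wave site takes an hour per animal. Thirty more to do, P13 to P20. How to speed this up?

Stop searching in every pup and use a standard depth for each age, since slow waves are large across a broad band of the deep layers.

1. Plot the best depths you already have against age, as the profile shifts between P13 and P20. Fill any gaps with one or two full profiles. Don't scale down adult depths: in rat S1 under urethane, two-week-olds have their largest negative waves deeper, in layer VI (roughly 1,500 µm), because middle-layer currents are still weak.
2. Lower slowly to the predicted depth, zeroing at the pia, and wait ten minutes once.
3. Record for a minute, and accept the site if spike bursts coincide with clear negative waves.
4. Otherwise, advance in 150 to 200 µm steps, checking 30 seconds at each.

That should take about 15 minutes. If you can borrow a 16 or 32 channel linear probe, insert once and choose the channel afterwards, which is better if you're comparing amplitudes across ages.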